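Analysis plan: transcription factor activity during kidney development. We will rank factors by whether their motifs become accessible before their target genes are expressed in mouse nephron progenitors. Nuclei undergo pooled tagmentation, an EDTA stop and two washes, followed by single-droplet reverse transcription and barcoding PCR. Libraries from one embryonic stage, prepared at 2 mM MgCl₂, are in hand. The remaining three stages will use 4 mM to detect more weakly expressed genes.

Motif scoring requires comparable background across stages. Higher magnesium lowers the fraction of ATAC reads in peaks, probably through carried-over Tn5 and adapters, and this could masquerade as developmental closing. The 4 mM mix will therefore contain, before droplets form, a non-amplifiable duplex decoy for Tn5 (1 µM final) and an adapter-complementary oligonucleotide with a blocked 3′ end (0.5 µM final). Ranking will proceed once depth-matched aliquots of one preparation show a peak fraction near that at 2 mM, with RNA counts matching unsupplemented 4 mM.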